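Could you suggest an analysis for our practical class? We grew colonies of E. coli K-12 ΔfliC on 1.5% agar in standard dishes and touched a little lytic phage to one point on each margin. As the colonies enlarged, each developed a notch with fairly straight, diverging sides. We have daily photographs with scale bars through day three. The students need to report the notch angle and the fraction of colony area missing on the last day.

Notches like these form when phage halt growth at one part of a colony margin while cells elsewhere keep dividing and pushing outward. Ordinary image measurements will answer your question.

I would be wary of such a shape in a chemotactic population moving through swim agar. Attractant left in the killed region can turn the neighboring fronts inward, so an early wedge may later shrink to a thin trail. Your ΔfliC strain has no flagellar filament and sits on hard agar, which rules out that steering. Keep your present dishes and proceed as follows.

1. Calibrate each photograph against its scale bar.
2. Fit a line to each side of the notch and record the angle between them.
3. Fit a circle to the unaffected margin to estimate the intact colony's outline.
4. Divide the missing area inside that circle by the circle's total area.
5. Summarize both measurements across independent plates, labeling them as day-three values.

Have everyone use the same rule for locating the colony edge so that their numbers are comparable.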